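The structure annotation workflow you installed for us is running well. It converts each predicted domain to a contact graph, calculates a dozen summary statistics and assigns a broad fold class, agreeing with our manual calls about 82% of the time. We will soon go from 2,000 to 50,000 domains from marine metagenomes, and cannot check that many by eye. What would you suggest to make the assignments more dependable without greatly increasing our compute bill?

I would add a Foldseek search against CATH domains and keep the graph classifier as a second opinion. Summary statistics discard much of a fold's topology, and 50,000 searches should take hours on one multicore machine.

1. Review about 50 current disagreements first. Poor models or wrong boundaries need better input, while confusion between α/β and α+β needs better features.
2. Trim low-confidence tails, flag domains with mean pLDDT below 70, and use predicted aligned error, if available, to spot merged domains.
3. Transfer labels from strong hits, starting with an E-value below 0.001, a TM-score above 0.5 and 70% coverage of both domains.
4. Add DSSP helix and strand fractions, parallel versus antiparallel pairing, and contact order to the classifier. These are cheap and help with domains lacking a hit. If all-α and all-β are being confused, also try Cα cutoffs in small steps between 5 and 6 Å, keeping chain neighbours. Mean degree and clustering separate these two classes in a narrow window near 5.5 Å, probably because helices form triangles there and sheets form few. This will not resolve mixed classes, and needs checking on your predicted models.
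5. Accept calls where both methods agree, or where one is confident and uncontradicted. Leave the rest unassigned.

Tune the thresholds on your manual calls, keeping homologues together during cross-validation so that accuracy is not inflated. Then check about 200 random accepted calls from the new set, which measures accuracy to within roughly three to four percentage points.

Finally, cluster the unassigned domains by structure and inspect one representative from each of the largest clusters. One decision can then settle many domains, and recurring new folds may turn up there.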